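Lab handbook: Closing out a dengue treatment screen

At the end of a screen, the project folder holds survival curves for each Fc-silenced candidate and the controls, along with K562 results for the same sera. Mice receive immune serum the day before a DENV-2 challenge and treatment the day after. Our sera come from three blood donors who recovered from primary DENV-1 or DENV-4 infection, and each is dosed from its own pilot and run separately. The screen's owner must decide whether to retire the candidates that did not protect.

These curves arise when transferred antibodies worsen an otherwise sublethal infection and a treatment either overcomes them or fails to. Failure can mislead when the enhancer is mouse serum or a single fusion-loop monoclonal, because a candidate that loses to those may still protect against human antibodies. Our sera already come from people, so read the curves as usual.

1. Confirm that nonimmune-serum and positive-control mice survived and that enhanced mice given nonbinding antibody reached humane endpoints. This shows that disease depended on immune serum and was treatable.
2. Compare each candidate with the nonbinding control within each donor, because repertoires vary between people.
3. Check survival against suppression of the same serum's enhancement in K562 cells. Across epitopes, this is a better guide than neutralization or avidity, although it is too lightly tested to overrule survival.
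4. Retire candidates that failed across donors. No repeat with another enhancer is needed, because they have had the relevant test.
5. Advance the protective candidates, reporting their benefit as preclinical because the model is unvalidated against patient outcomes.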